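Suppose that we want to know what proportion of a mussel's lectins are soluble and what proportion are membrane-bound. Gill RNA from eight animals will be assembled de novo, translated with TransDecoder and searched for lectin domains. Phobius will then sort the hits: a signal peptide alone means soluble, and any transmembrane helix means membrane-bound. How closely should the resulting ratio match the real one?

The sorting depends on where a feature lies relative to the beginning of a sequence, and that beginning is itself a prediction. When one program measures from a boundary guessed by another, a misplaced boundary can change the classification even though the feature is intact.

Here the feature is a hydrophobic stretch, which Phobius reads as a signal peptide only near the N-terminus. TransDecoder can begin a protein upstream of its true start codon. The surplus residues push the signal peptide inward, where it can be called a transmembrane helix. Each such mistake removes a lectin from the soluble class and adds it to the other, so expect the ratio to lean towards membrane-bound lectins, by an amount that must be measured in these data.

The starts should therefore be corrected before the lectins are counted. Run Phobius on every hit, including 5′-partial ORFs, and select those with no signal peptide but a helix beginning within about 70 residues, an untested initial window. Trim each to the closest methionine upstream of the helix, or mark it unresolved if there is none. Rerun Phobius and accept the new start only if a signal peptide appears. Because a trimmed membrane anchor can also pass this test, check that homologs begin nearby and that the removed segment is not conserved. Then calculate the ratio, counting rescued lectins with no remaining helix as soluble.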